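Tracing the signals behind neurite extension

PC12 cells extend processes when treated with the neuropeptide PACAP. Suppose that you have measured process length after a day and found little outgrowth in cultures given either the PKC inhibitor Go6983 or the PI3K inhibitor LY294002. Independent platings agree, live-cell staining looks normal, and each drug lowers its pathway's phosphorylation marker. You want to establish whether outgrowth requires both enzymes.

An inhibitor's effect on a cell reflects everything it acts on at that concentration. A phosphorylation marker shows that the kinase was among those targets, but cannot show which target mattered. Neither can replication or viability. Because Go6983 and LY294002 both reportedly affect L-type calcium channels, two apparent kinase requirements may be one channel requirement.

The most informative step is to inhibit each enzyme with unrelated chemistry. Use a pseudosubstrate peptide for PKC and up to 1 µM wortmannin for PI3K, confirming sustained suppression for both. Over a day, wortmannin needs replenishing and phospho-Akt needs monitoring. Outgrowth that continues despite kinase suppression marks the original hit as probably off-target.

In the same experiment, give PMA alone to see whether activating PKC suffices, remembering that atypical isoforms do not respond. Also challenge PACAP-treated cultures with nifedipine and, separately, diltiazem. Inhibition by both points to the channel, although high doses make this weak evidence. Confirm it through channel knockdown and by testing whether the original drugs lower calcium entry.

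Call an enzyme required only once independent interventions agree.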